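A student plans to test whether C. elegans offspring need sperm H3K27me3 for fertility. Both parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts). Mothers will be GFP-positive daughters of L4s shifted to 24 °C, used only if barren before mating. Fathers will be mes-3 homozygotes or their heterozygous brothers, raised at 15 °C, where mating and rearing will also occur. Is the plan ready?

Contamination by self-progeny is the obvious fear, but mothers that are barren alone contribute none. A subtler issue is that a single background will be used to judge a requirement. Such tests can come out falsely negative when they lack the added pressure that makes the factor limiting. For this mark, sterility reportedly depends on mothers being both mes-3/+ and fem-2(ts), so another feminizing mutation might hide it.

That error needs some part of the sensitization to be missing, and none is. These mothers carry both mutations, and the temperatures are those known to work. The student should proceed as written, scoring each offspring genotype in three independent experiments, and expect unmarked sperm to leave even heterozygotes mostly sterile.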